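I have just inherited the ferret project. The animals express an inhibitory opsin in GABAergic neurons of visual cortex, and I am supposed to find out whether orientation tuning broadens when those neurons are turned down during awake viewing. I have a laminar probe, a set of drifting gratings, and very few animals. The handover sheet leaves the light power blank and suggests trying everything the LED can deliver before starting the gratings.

Light-off trials are a valid control only while the cortex remains in its original state. Silencing interneurons too strongly can extinguish sensory responses and leave irreversible bursting, so trying everything could cost me my control.

I will record gratings and spontaneous activity first, then creep upward with short, faint pulses until spontaneous firing clearly increases, and stay there. Wattage alone cannot tell me silencing strength. Labs disagree about bright light, and I know of no threshold, so I will recheck unlit rates, bursts, and grating responses after calibrating and before finishing.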